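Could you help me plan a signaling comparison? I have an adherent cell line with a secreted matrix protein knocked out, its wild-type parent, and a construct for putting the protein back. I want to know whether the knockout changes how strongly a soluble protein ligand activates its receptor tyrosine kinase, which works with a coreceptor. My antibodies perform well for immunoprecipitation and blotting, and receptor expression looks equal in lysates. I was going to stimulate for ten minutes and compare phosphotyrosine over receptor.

Above all, set aside unstimulated dishes in every experiment to measure how much receptor is on the cell surface. Your ligand has access only to that pool, and a matrix knockout can alter it despite equal expression. Your planned ratio would understate activation per accessible receptor if the surface fraction fell, and overstate it if the fraction rose.

1. Plate each genotype for vehicle, ligand and surface measurements side by side. Ligand can drive endocytosis, so any stimulated dishes that you label should serve only to follow trafficking.
2. Run your immunoprecipitation as intended. R is phosphotyrosine divided by precipitated receptor, after subtracting the corresponding vehicle ratio.
3. Label the untreated, intact cells in the cold with membrane-impermeable biotin. Quench, lyse, reserve an input sample, and incubate the remainder with streptavidin beads.
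4. Probe the eluate for receptor, coreceptor and a surface reference such as transferrin receptor. S is receptor divided by that reference. T is total receptor in the input.
5. Validate the labeling. A sample without biotin should be blank, cytosolic proteins should not appear, and the reference should not vary with genotype.
6. Convert R, S and T to fractions of that experiment's wild type. Activation per surface receptor is R/S if T is unchanged, and R × T/S otherwise. Do this replicate by replicate, then average.
7. Publish overall phosphorylation, surface abundance and the corrected value in one figure, so that readers can see any opposing effects.

If you find a difference, use your construct to see whether both surface abundance and activation return to normal. Examine the coreceptor too, since a change in its availability could contribute. Expressing receptor and coreceptor in an unrelated line, with and without the matrix protein, will test whether tissue-specific factors are required. Include a downstream readout, which may track overall phosphorylation more closely than the corrected value.

Treat that value as an index that assumes signal scales with the starting surface pool. The approach rests on little evidence beyond one receptor in culture, so your own labeling must establish the size and direction of any shift.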